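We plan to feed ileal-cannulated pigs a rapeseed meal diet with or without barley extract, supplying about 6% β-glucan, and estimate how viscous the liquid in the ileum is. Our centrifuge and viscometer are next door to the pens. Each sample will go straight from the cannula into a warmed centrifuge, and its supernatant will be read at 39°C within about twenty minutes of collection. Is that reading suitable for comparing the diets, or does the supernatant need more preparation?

**Best answer:** It is suitable, and the supernatant needs nothing more.

Extra preparation matters when ileal digesta from pigs fed barley extract has been stored frozen and thawed. That supernatant reads about the same as its control, yet is several times to nearly a hundred times as viscous once both have spent 10 minutes at 80°C. People working from the freezer therefore need to read both diets before and after heating and report both values.

Your samples go from pig to instrument while still warm. Fresh, unheated digesta is the most direct sample for physiological viscosity, and it is the reference that any stored reading would have to match. Taking it to 80°C might create thickness that was never present in the animal.

I would run each collection like this:

1. Before sampling, bring the centrifuge, tubes and viscometer to 39°C, and check the instrument with a viscosity standard.
2. Collect at the same times after feeding for both diets. Cap the tubes and carry them in an insulated container.
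3. Spin promptly and identically. A run at 12,000 × g for 10 minutes fits your schedule.
4. Draw off the supernatant without disturbing the pellet.
5. Read it immediately at 39°C. Use one shear rate throughout, because the apparent viscosity of digesta can change with shear.
6. Record the time from collection to reading, and keep it similar between diets.
7. Compare the extract diet with its control, treating repeat samples from one pig as repeated measurements.

In the paper, describe the result as the viscosity of fresh ileal supernatant, and give the temperature, shear rate and centrifugation conditions. Go ahead as planned and use the unheated readings.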